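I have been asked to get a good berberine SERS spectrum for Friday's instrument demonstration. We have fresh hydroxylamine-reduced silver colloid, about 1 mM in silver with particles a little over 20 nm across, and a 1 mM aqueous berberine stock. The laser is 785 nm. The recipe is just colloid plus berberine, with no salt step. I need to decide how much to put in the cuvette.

I will aim for 1 µM final. That means diluting the stock to 20 µM, adding 50 µL to 950 µL of colloid and measuring at once.

My instinct was to saturate the silver with 10 µM or more. But berberine is also the aggregating agent here, and the aggregates it makes matter more than the number of molecules. The signal peaks sharply near 1 µM, is several times weaker at 10-100 µM and vanishes at 0.1 µM. Excess cation may restabilise the particles by reversing their charge, although that is unconfirmed.

A monolayer calculation will not help, because plausible particle counts give anything from 0.2 to 5 µM. Nor will a colour change, since overdosed colloid aggregates too.

The optimum is only coarsely known, so I will also try 0.5, 2 and 10 µM in fresh portions at equal times after mixing. I will compare areas over 1242-1308 cm⁻¹ and look for the strongest extinction band near 700 nm. If Friday's spectrum is weak, I will try less berberine before blaming the silver.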